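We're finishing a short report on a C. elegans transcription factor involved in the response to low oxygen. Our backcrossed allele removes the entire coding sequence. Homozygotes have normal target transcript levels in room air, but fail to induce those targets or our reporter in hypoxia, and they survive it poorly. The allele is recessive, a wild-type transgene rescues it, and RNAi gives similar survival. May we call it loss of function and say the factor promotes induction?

A recessive, rescuable allele can be a gain of function when it makes an altered protein that stays repressive. That is why a missense mutant needs knockdown in the mutant itself, to look for reversion. Your allele has no coding sequence left, so there is no such protein to remove.

Go ahead and call it a null. Present the rescue as tying the defect to this gene, with RNAi as support. Then show your room-air and hypoxia measurements together, and conclude that the factor is required for inducing these targets.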